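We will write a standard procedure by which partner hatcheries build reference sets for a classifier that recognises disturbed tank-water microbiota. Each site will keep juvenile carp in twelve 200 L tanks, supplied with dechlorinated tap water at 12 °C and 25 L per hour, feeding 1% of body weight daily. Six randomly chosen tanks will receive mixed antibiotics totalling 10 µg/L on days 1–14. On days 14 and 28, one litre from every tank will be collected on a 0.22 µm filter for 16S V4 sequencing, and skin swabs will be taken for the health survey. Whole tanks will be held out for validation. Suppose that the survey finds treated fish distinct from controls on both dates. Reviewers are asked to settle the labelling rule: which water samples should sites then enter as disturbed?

The tempting rule is to label all treated tanks as disturbed on both dates, since the fish remain affected. Random allocation protects against systematic tank differences, and holding out whole tanks prevents leakage between dates. Neither safeguard shows that the labels are true. That depends on the water being disturbed whenever the skin is, which the survey does not measure.

The plumbing gives reason to doubt it. At 25 L per hour, a 200 L tank has a mean residence time of eight hours, so about 42 tank volumes pass through between days 14 and 28. Dissolved antibiotic and the free-living cells exposed to it will be long gone. Skin communities are attached and can retain a change, whereas the water is continually replaced. Shedding from fish, faeces and wall biofilms could sustain a signature, but its size relative to the incoming community is unknown.

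Restricting the label to day 14 looks safer, yet it relies on the same inference. At 12 °C, many suspended bacteria will divide little during an eight hour stay, so a total of 10 µg/L has limited opportunity to change their proportions, and 16S sequencing also counts inhibited or dead cells. The water could thus resemble control water even during dosing. Equally, shedding could make it distinct on both dates. Labelling by exposure risks teaching the classifier that ordinary water is disturbed, with any apparent success resting on incidental differences among a few tanks.

The deciding comparison needs no additional samples. Each site can compare water from its six treated and six control tanks, separately for each date, using a prespecified community distance, a minimum effect size and a permutation test with the tank as the unit.

The procedure should therefore enter treated water as disturbed only for those sites and dates at which the water itself differs from concurrent controls, with that decision made without the validation tanks. Other treated samples should be recorded as exposed but unconfirmed and left out of training. Confidence is high that the skin result alone qualifies neither date, while day 28 is the more doubtful of the two.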